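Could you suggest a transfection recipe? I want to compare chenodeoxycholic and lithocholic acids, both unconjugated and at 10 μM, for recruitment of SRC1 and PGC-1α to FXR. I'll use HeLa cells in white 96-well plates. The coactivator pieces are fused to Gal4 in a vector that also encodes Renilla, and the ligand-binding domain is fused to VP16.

Uneven transfection is the common concern, but your built-in Renilla lets you correct for it. I would think instead about asking a single subunit to do what it ordinarily does in a complex. Binding sites can depend on an adjoining protein, which is why a nanobody against a histone pair may leave blank lanes on a blot of the individual histones. FXR's adjoining protein is RXR, probably too scarce in HeLa cells to match your construct. Both bile acids could falsely score as inactive.

Supply RXR, even though Gal4 makes it unnecessary for DNA binding. Per well, try 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng Gal4–coactivator and about 5 ng unfused RXRα plasmid. Pilot each coactivator across RXR doses, including none, with vehicle, obeticholic acid and one of your weaker ligands. Then compare both acids at the lowest dose that responds consistently.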